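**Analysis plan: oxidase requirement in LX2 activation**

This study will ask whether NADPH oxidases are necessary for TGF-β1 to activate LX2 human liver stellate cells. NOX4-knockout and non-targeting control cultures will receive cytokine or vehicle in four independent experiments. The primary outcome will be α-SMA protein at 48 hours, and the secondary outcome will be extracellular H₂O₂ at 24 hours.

Preserved α-SMA induction will not alone establish independence, because NOX1 can maintain it without upregulation after NOX4 loss. Published outcomes differ between laboratories, so this will be tested in our stock. Both genotypes will receive transient NOX1 or scrambled siRNA, with depletion verified by immunoblot. Peroxide will be analysed as H₂O₂ / (mg protein × hours), since within-genotype normalisation would mask a raised baseline like that in edited hTERT-HSC pools. We will conclude redundancy if induction is impaired by combined depletion but by neither depletion alone.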